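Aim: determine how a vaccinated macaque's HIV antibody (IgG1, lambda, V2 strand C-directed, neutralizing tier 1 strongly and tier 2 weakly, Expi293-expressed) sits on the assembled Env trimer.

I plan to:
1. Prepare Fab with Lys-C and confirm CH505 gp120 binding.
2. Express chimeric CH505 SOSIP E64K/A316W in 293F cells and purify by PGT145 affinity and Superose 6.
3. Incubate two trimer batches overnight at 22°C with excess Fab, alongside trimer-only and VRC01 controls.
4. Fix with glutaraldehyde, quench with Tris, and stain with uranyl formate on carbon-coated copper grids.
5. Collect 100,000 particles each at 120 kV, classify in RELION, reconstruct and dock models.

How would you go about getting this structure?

Before thinking about grids, I want to know whether this Fab can bind this trimer. Stabilized SOSIPs suit broadly neutralizing antibodies because those recognize closed Env. An antibody that neutralizes tier 1 strongly and tier 2 weakly probably prefers a more open state. In the closed apex, V2 strand C is held in a beta sheet and shielded by glycans, whereas many vaccine-elicited V2 antibodies recognize that segment as a helix or loop.

Your preparation works against such an antibody twice. E64K and A316W suppress opening, and PGT145 purification selects trimers with an intact, closed apex. Binding to CH505 gp120 would confirm that the sequence is recognized, but V2 is less constrained on the monomer. VRC01 binds closed trimers, so that control could work beautifully while your Fab yields only bare particles. Overnight incubation with excess Fab might capture occasional opening, but I would not count on it, and rare decorated particles could be damaged trimers.

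The remaining steps worry me less. Lys-C is reasonable for an IgG1, and the binding check would reveal a ruined Fab. Glutaraldehyde comes after incubation, so it should not prevent binding, although it cannot preserve a complex that never formed. Negative stain with 100,000 particles should give an approach angle if occupancy is adequate.

I think absent or sparse binding is more likely than not, so I would make two changes. First, I would test Fab binding to the actual unfixed trimer in solution, for example by co-elution on Superose 6, before collecting images. Second, if binding is poor, I would switch to a less stabilized SOSIP from a strain the antibody neutralizes well, purified by lectin or 2G12 and size exclusion. The resulting map would describe binding to that more open Env.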